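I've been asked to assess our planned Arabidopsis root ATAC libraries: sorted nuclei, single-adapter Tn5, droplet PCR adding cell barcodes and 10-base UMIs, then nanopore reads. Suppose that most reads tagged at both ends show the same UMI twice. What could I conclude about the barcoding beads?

Chance gives about one match in a million, but only for separate draws. A strand with complementary ends can prime on itself and reproduce its own label, however varied the label pool. Our single adapter supplies those ends, so I could wrongly condemn good beads for low diversity.

Matching is the normal outcome in mammalian libraries of this design, at about 80% of dual-barcode reads on one platform, probably through fold-back copying. Plants should behave similarly, though I need to check.

I'll shuffle UMIs among reads within each cell. A poor UMI pool would still match often, whereas copied tags should match far less once shuffled. I'll also confirm that matched reads align once, without an insert followed by its reverse complement. If both checks pass, I'll keep the beads and the reads, and use each matched pair for error correction.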